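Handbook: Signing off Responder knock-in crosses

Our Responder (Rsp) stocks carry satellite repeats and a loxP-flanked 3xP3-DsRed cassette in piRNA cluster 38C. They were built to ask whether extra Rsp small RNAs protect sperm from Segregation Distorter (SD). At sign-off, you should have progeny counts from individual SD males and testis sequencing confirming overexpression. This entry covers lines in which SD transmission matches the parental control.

1. Excise DsRed before recording a negative, because its strong promoter may leave RNAs abundant but inactive. Cross Cre in and out, then confirm by PCR that only the cassette is gone.

2. Retest beside marked and parental chromosomes in a matched background, rechecking RNA levels. Masking is known from just one construct, so this comparison is your check.

3. Corroborate by boosting native Rsp output. Accept Kipferl loss only once replicated sequencing shows more Rsp small RNAs in your assayed genotype's testes, since that rise is uncertain.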